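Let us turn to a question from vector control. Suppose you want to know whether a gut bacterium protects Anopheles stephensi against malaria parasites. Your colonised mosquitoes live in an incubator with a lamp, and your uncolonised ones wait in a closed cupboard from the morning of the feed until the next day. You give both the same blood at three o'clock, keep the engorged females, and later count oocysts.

Fewer oocysts could reflect the lamp as well as the bacterium. In Anopheles coluzzii, darkness around the meal raises P. falciparum prevalence and intensity despite matched feeding times and similar meals. So give both groups identical lighting: three dark hours beforehand, foil during feeding, and about 18 dark hours afterwards, with both groups in each location. For An. stephensi, the same direction is only a working expectation. Check it by splitting one cohort between dark and lit cups in a single incubator over several feeds.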